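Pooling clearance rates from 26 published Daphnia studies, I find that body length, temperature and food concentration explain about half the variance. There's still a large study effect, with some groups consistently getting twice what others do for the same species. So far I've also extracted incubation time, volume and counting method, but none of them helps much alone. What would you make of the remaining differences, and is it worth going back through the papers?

A consistent twofold difference between groups most likely reflects laboratory methods, and it is worth one targeted pass through the papers. I would look at these, in order:

1. Check food and units. Equal cell counts can mean very different biomass, so convert to carbon and allow clearance to plateau at low food.
2. Check the calculation. Linear depletion formulas based on starting concentration underestimate clearance, uncorrected settling inflates it, and tracer runs exceeding gut passage time lose label.
3. Combine variables you already have. Adding animal numbers gives volume per animal and animal-hours per mL, which capture crowding and depletion risk.
4. Code mixing and vessel shape, as water depth divided by diameter. In small vessels, deeper water tends to slow swimming and lower clearance while wider water does the opposite, so volume alone can hide the effect. Its size is uncertain, especially in large vessels, so estimate it from your data.
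5. Record animal history, especially starvation, acclimation and clone. Starved animals can feed unusually fast at first.

Start with three papers from high groups and three from low groups, then code whatever separates them across the other twenty as an independent test. Email authors for vessel details, which often go unreported.

Use log clearance and log length, with study nested within laboratory, and add only two or three study-level predictors, since 26 studies won't support more. Comparisons within a study are your strongest evidence. If methods are inseparable from laboratory, keep the random effect and report prediction intervals.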